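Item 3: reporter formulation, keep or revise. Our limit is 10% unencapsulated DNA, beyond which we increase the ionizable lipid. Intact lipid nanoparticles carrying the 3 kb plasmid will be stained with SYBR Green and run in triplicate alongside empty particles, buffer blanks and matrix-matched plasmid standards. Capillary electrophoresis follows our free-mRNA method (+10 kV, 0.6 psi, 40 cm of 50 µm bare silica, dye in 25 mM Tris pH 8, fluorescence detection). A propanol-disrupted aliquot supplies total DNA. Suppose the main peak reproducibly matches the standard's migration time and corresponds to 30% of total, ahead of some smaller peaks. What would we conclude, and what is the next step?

The detector registers dye fluorescence arriving at a particular time. Reading the main peak as 30% unencapsulated DNA requires that its signal come from plasmid, that this plasmid was outside the particles, and that its brightness be comparable to the standards. Empty particles and buffer blanks address fluorescence from lipid and reagents. Matrix-matched standards support the calibration for free DNA, and triplicates establish repeatability. None of these shows where the DNA in the peak resided.

That link rests on migration time and on experience with mRNA. SYBR Green can cross lipid barriers, so encapsulated plasmid may also fluoresce. Intact loaded particles should therefore be allowed for somewhere in the trace, and their position has not been established. Empty particles cannot settle it, because they may be nearly invisible and need not have the same surface charge.

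In bare silica at pH 8, electroosmotic flow and the applied pressure carry everything toward the detector, with free DNA lagging because it migrates against the flow. Nearly neutral particles should arrive before it. Here the main peak comes first and the smaller peaks follow, which leaves no obvious earlier particle peak for the supposedly encapsulated 70%. Those particles might be poorly stained, but the main peak could also be loaded particles with a mobility close to that of plasmid. Partial staining of well-encapsulated DNA could then give 30% of the disrupted signal. Increasing the ionizable lipid on that basis could alter a sound formulation.

The result would thus leave the 10% limit undecided, and the next step is one nuclease protection experiment. Treat intact particles with DNase, alongside an undigested aliquot and one spiked with free plasmid to show that digestion goes to completion in this matrix. Stop the enzyme with EDTA, disrupt with propanol, and quantify the surviving DNA against matched standards. If at least 90% is protected, keep the formulation and stop treating that peak as free plasmid. If more than 10% is digested, increase the ionizable lipid. Until then, the formulation stays unchanged.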